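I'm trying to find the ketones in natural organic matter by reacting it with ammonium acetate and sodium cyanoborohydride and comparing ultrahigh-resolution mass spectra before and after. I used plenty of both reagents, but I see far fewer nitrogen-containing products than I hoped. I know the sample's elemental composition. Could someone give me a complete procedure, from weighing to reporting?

Run a dose series first, including doses below your current one. Labeling can peak at an intermediate dose, and five times that amount may give only half the nitrogen-containing signal. Too much looks like too little, so adding more could make things worse. Nobody knows why, and the evidence is limited and does not separate the two reagents, so find your own optimum.

1. Calculate oxygen in millimoles as sample milligrams × oxygen mass fraction / 16. Against that, plan ammonium acetate/cyanoborohydride equivalents of 2/0.4, 10/2 and 50/10, with replicate reagent-free controls.
2. Put 2 mg of sample in 1 mL of anhydrous methanol under argon. Add the ammonium acetate, wait 30 minutes, and add the cyanoborohydride. Leave out molecular sieves, which cost recovery.
3. Stir at room temperature for 48 hours. Going to 168 hours improves conversion, but you lose more carbon and gain only modestly more ketone-bearing ions.
4. Evaporate, then redissolve at pH 2 in a fume hood, since hydrogen cyanide may be released. Perform solid-phase extraction and acquire negative-mode spectra.
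5. Pick the dose at which nitrogen-containing signal and extracted nitrogen are both highest. Confirm that the great majority of new formulas contain nitrogen.
6. Look for gains of 1.0316 Da per ketone, or 2.0287 Da with nitrogen-15, for up to three ketones. You need the isotope only for NMR confirmation of primary amines.
7. Accept a product if its product-to-precursor intensity ratio exceeds the control ratio times a threshold. Start near 1.5 and raise it until control-versus-control detections fall below 1% of treated-versus-control detections.
8. Report ketone abundance as an approximate lower bound, because surviving precursor peaks can hold both unreacted ketones and ketone-free isomers. Aldehydes react too, so call the result ketone-specific only if they are scarce.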